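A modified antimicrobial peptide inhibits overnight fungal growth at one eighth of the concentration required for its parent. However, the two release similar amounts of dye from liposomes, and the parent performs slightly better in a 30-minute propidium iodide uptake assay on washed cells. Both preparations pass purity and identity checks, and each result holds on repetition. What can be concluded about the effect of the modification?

The modification makes the peptide eightfold more potent at inhibiting growth in that medium, with no evidence that it improves rapid membrane permeabilisation. The results are compatible because the assays differ in duration, medium and endpoint, and they do not establish a new mechanism.

I would consider three explanations, in this order if the washed cells were in low-salt buffer.

1. The modified peptide stays more active in medium, through better salt tolerance or less binding to medium components and plastic. Salt weakens electrostatic binding to cells, and can affect close analogues unequally enough to reverse their ranking. Added hydrophobicity or tryptophan would hint at better tolerance. Repeat the propidium iodide assay in buffer with and without 150 mM NaCl, and in growth medium, and see whether the ranking reverses.

2. It lasts longer, most likely by resisting fungal proteases. Incubate both with cultures and measure intact peptide by LC-MS at 0, 2, 6 and 24 hours. Faster loss of the parent, with rescue by repeat dosing, would support this.

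3. It has a slower or additional action, such as on the cell wall or an intracellular target. Pursue this if stability and activity in medium prove similar.

After the salt check, the most useful experiment is a time course of colony counts and propidium iodide uptake from the same cultures, using the overnight medium and inoculum at 0.25 to 4 times each MIC. Early killing followed by regrowth with only the parent favours stability, while steady counts indicate growth arrest. Also check that the original dye assays were below saturation, since a plateau can hide a real difference.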